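# Poor genotype recovery can still improve genomic prediction

In wheat, barley and maize with unordered markers, multivariate imputation gains most over marker means under heavy missingness, just where masked calls are recovered worst. In maize with weak linkage disequilibrium, random forest can have a median per-marker R² near zero yet predict yield about 30% more accurately than means. Rejecting it for low R² throws that gain away.

With up to 70% missing per marker, use random forest. With no more than about 20% missing per marker, means are enough.

One possible reason for the gain is that imputation errors shared by relatives carry relationship information. Alternatively, the median may hide a minority of usefully recovered markers, or imputation may recover population structure without improving prediction within groups.

1. Keep markers with up to about 70% missing. This nearly always beats filtering down to a couple of hundred markers or fewer, though filtering may cost little if the remainder saturates the genome.
2. Impute without phenotypes and keep values continuous. Imputing training lines and candidates together is workable, though not shown to be better than imputing them separately.
3. Start from marker means. Working from least to most missing, fit a 100-tree random forest regression to each marker's observed calls using the other markers, and fill its gaps with the trees' average.
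4. After each pass, compute sum((new − old)²)/sum(new²). When this first rises, keep the previous matrix; otherwise stop after ten passes.
5. Allow hours to days of processor time. If that is too slow, use expectation maximization or nearest neighbors across markers, which are far faster and usually predict about as well. Tuning the number of neighbors by cross-validation can erase that method's time saving.

If you select within subpopulations or work with other species, much denser markers or strongly nonrandom gaps, compare ridge regression accuracy after imputation and after mean filling on identical, repeated cross-validation folds. Keep the imputer if its gain for your trait, in the groups where you select, exceeds the variation between repeats.

This guidance holds for cereal panels with hundreds of lines, a thousand or two markers and mostly random gaps. Gains vary by panel and trait and can be small. The gain despite near-zero R² applies to grain yield in tropical maize, so do not assume the same size elsewhere. With a reliable map, haplotype-based imputation remains the standard choice. Masked-call R² is still the right measure when you need the genotypes themselves, because good trait prediction does not validate individual calls.

For prediction under heavy missingness, default to keeping the markers and imputing with random forest, even when masked-call R² looks poor.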